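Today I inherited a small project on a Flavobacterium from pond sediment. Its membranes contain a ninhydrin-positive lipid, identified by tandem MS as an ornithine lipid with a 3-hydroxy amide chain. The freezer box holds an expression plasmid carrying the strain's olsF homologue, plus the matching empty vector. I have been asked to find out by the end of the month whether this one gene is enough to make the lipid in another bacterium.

I should simply express the gene in E. coli and analyse the cellular lipids.

Is there any reason to distrust that screen? There would be if the candidate were GH3-like or another adenylating enzyme. Such proteins use free fatty acid and can be active yet yield nothing detectable in cells. I would then begin with lysate, adding ATP, magnesium, ornithine and plain or hydroxy fatty acid in detergent. But this plasmid carries olsF. OlsF draws on acyl-ACP, which the host makes as it grows, so that concern does not apply.

I will induce replicate cultures alongside the empty vector, check expression, and prepare Bligh–Dyer extracts from equal cell masses. Thin-layer chromatography with ninhydrin will give a first look, using the Flavobacterium extract as a reference, and LC-MS/MS will establish identity.

OlsF performs both acylations, so I expect diacylated lipid, although its chains may reflect the host's supply. Finding it only in the cultures carrying the gene would answer the question.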